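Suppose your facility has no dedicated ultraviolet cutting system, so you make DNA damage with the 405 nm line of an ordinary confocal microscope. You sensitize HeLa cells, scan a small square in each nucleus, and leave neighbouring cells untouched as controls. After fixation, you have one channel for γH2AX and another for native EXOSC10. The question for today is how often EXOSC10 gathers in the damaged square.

In images like these, most EXOSC10 fluorescence comes from nucleoli. That holds whichever laser you use and whatever shape you draw. A faint square is easily overlooked beside such bright bodies, and probably little protein is free to go there, so a straightforward count tends to come out too low.

We therefore redistribute the protein first. Give the cells 40 nM actinomycin D for an hour before scanning, and keep it in the medium on the stage. Ribosomal RNA synthesis falls, and EXOSC10 spreads into the nucleoplasm. Then irradiate, fix at 30 minutes, and count the fraction of γH2AX squares containing EXOSC10.

Why so little drug? At this concentration it mainly affects RNA polymerase I. Micromolar amounts also shut down polymerase II, whose activity the recruitment appears to require.

The evidence for the benefit is qualitative, so pilot it on your own instrument alongside an irradiated dish without drug. Look also at treated cells you never scanned. Their nucleoli should be dimmer, and they will reveal any γH2AX caused by the drug itself.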